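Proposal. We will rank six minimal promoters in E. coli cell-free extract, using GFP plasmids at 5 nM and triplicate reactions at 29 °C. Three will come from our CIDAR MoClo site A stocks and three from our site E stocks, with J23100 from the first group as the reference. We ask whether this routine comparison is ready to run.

Review. The items being compared don't all have the same flanking sequence. Short promoters can take on different strengths from their flanks, probably because polymerase binds beyond their edges. In living E. coli, J23100 gives about twelvefold less behind scar E than behind A. Extract uses the same polymerase, so I suspect that your ranking would partly reflect the scars, although that is unverified outside cells. Promoters differ in sensitivity, so no single correction would serve.

Please reclone all six behind the junction you will eventually use. Include J23100 behind both A and E, which should reveal whether four bases matter in extract. If they do, and later constructs need several junctions, don't count on a designed neutral spacer. Screen random 36-base spacers in each chosen promoter's worst context against its original output, and confirm the matches in extract.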